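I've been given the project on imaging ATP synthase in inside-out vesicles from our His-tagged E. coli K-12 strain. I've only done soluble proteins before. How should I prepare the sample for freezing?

Make the vesicles by high-pressure lysis, which turns most of them inside out with F1 facing outward. Keep everything cold and detergent-free, and retain magnesium, since low salt with EDTA strips off F1.

1. Resuspend cells from 1 to 2 litres in 50 mM MOPS pH 7.5, 100 mM KCl, 5 mM MgCl2, DNase and EDTA-free protease inhibitors.

2. Pass twice through a French press or homogeniser at about 15,000 psi.

3. Clear twice at 15,000 g for 15 minutes, then pellet membranes at 150,000 g for an hour. Resuspend gently and wash once.

4. If the tag is on F1, bind to nickel resin, wash with 20 mM imidazole and elute with 250 mM. If recovery is poor, use a sucrose gradient, which also removes outer membrane.

5. Dialyse into the starting buffer, since sucrose and glycerol spoil contrast. Check for DCCD-sensitive ATPase activity and for 10 nm lollipops in negative stain.

6. Try 1, 3 and 6 mg/ml total protein. Apply 3 µl to glow-discharged holey grids, wait 30 seconds, blot for 3 to 5 seconds and plunge, adding 10 nm gold beforehand for tomography.

Unlike most soluble proteins, vesicles tend to stay on the carbon, so apply sample twice or use a thin continuous carbon film if holes are empty. If contrast is poor even in thin ice, free protein may be raising the background, so try a Superose 6 column in place of dialysis and compare grids made from the void peak. Freeze grids from fresh vesicles where possible.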